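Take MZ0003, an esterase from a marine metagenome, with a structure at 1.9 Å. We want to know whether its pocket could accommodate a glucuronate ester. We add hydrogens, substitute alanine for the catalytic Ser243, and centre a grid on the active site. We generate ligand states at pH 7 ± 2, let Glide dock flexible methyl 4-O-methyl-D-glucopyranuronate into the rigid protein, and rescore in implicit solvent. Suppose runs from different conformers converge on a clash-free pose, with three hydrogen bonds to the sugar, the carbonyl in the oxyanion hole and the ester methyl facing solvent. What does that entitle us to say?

Rigid-receptor docking was developed mainly for small, drug-like ligands binding noncovalently in well-resolved, preformed pockets. It relies on reliable coordinates, little rearrangement on binding and adequately sampled ligand shapes. A 1.9 Å structure and a small, neutral monosaccharide ester fit those assumptions reasonably well, and serine esterases generally have a preformed oxyanion hole. Rigidity would matter more had docking failed, since a successful fit shows that this conformation already has room.

A sugar does differ from typical drugs in depending heavily on hydrogen bonds and bridging waters, which implicit solvent treats crudely. Errors of roughly a few kcal/mol could reorder poses or spoil an affinity estimate, but they would not remove the space that the ligand occupies.

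The alanine substitution bears more directly on the question, because deleting the serine oxygen could open space that the real enzyme lacks. To overturn the result, restoring that one heavy atom would have to cause a clash that neither side-chain rotation nor a small ligand shift could relieve. That is unlikely with the carbonyl in the oxyanion hole, which normally positions the ester carbon beside the serine oxygen for attack. The substitution avoids penalising this close approach, and any resulting displacement is probably a fraction of an ångström. Restoring Ser243 and minimising briefly would be appropriate before quoting an attack distance or angle.

The result supports saying that the MZ0003 pocket can plausibly accommodate methyl 4-O-methyl-D-glucopyranuronate in an orientation consistent with ester hydrolysis, as modelled in the Ser243Ala structure. The three hydrogen bonds identify candidate recognition residues, and the solvent-facing methyl suggests room for a larger alcohol group. That answers the structural question, while affinity, turnover and the natural substrate remain matters for experiment.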